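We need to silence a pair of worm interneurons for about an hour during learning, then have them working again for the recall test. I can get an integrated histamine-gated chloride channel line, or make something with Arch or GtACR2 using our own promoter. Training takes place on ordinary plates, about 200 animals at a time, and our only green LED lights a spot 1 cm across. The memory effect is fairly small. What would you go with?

I'd use the histamine line, provided its expression is specific to your pair. It silences all 200 animals wherever they crawl, whereas your LED would cover them unevenly and could swamp a small effect.

Use 10 mM histamine, added to agar cooled to about 55°C. Preload for 20 to 30 minutes, train on histamine, then wash and move to plain plates. Allow one to two hours for recovery, first checking that the memory lasts that long and, if possible, that a behavior needing those neurons returns.

Run transgenic and wild-type animals with and without histamine, handled identically and scored blind over several days, with plates as replicates.

If recall must follow within minutes, choose GtACR2 with retinal and buy a whole-plate blue LED array, since green suits it poorly.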